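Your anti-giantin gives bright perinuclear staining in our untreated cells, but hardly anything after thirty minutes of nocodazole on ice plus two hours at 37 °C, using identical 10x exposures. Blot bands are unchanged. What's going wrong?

Most likely nothing is wrong with the antibody or your cells. Cold plus nocodazole removes the microtubules, and over two hours the Golgi ribbon redistributes into many small ministacks throughout the cytoplasm. Giantin stays on them, but at 10x they are too small and dim to stand out at an exposure chosen for the compact Golgi. Your unchanged blot fits this, since the same amount of protein is simply spread more widely.

The quickest check is to put your existing slides under a 60x or 63x oil objective, or a 40x with high numerical aperture. Focus using the nuclear stain, then take a z-stack through the cell at about 0.3 µm steps. You should see scattered puncta, roughly a micron across or smaller. Set the exposure so that these are clear without saturating the untreated Golgi, and use it for both conditions. Try raising the display contrast on your existing images too, as it may reveal a faint cytoplasmic signal.

If you still see little, check whether the cells have rounded up or detached, which cold and nocodazole can both cause. Coated coverslips and gentle washes help with that. If the cells look healthy, co-stain for GM130 and include a control without primary antibody. GM130 puncta with weak giantin would point to marginal staining, so try two to four times more primary overnight at 4 °C, after 15 minutes in 4% formaldehyde and 5 to 10 minutes in 0.1% Triton X-100. If both markers are weak, review fixation and imaging settings.

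For confirmation, wash out the nocodazole thoroughly and give the cells one to two hours in warm medium, which should bring the bright perinuclear signal back. To quantify the effect, count fragments and measure their size per cell, and use background-subtracted intensity summed over the whole cell if you want to compare amounts.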